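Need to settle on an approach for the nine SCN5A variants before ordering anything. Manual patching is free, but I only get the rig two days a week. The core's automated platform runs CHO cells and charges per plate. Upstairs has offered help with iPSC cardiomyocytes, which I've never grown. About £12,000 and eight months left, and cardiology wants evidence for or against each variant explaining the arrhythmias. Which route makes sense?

I'd use the automated CHO platform for all nine and keep your rig days for follow-up. Cardiology needs enough cells and control variants to distinguish a real defect from normal variation, which would be hard to achieve manually on two days a week. Learning iPSC culture and editing nine lines is unrealistic within your time and budget.

Before ordering, ask the core for its plate price, success rate with Nav1.5, and whether it accepts transient transfections or needs stable lines. Ask too whether it has already validated the assay with known variants. Otherwise, plan on at least eleven benign and pathogenic controls altogether, the usual minimum for moderate functional evidence. As provisional limits, I'd allow £3,000 for constructs and culture, £6,000 for plates and £3,000 for repeats.

Spend two months making and fully sequencing constructs in one isoform while piloting wild type and a known loss-of-function variant. SCN5A plasmids rearrange readily, so grow them in a stability strain at 30°C. Use the next three months to measure peak current density, activation, inactivation and recovery, aiming for 20 to 30 good cells per variant across at least three runs, with wild type on every plate. That leaves three months for follow-up and reporting.

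Get each patient's phenotype now, because it determines what counts as an explanation. Brugada syndrome and conduction disease point to loss of function, whereas long QT type 3 points to increased late current, which is small and often better measured manually with tetrodotoxin subtraction. Report a normal result as no defect detected in CHO cells, since it cannot exclude splicing or cardiomyocyte-specific effects. Protein-production lines such as CHO and HEK293 might also fold a marginal channel better than heart cells do. That is uncertain for Nav1.5, so include a mild trafficking mutant among your controls to check.

If the pilot fails, the quote is too high or most patients have long QT, patch manually in HEK293 cells, starting with the strongest clinical candidates. Take up the offer from upstairs only for a compelling variant that looks normal, and ideally only if they grow the cells.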